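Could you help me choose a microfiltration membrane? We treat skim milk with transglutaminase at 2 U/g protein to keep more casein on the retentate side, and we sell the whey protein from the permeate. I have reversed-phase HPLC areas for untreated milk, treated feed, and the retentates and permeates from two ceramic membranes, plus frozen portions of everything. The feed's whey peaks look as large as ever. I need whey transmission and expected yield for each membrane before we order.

Establish the whey concentrations independently before ranking the membranes. After transglutaminase treatment, whey peaks can stay large while monomers are lost, probably because cross-linked products elute with them. If your membranes retain those products, the retentate reads too high and transmission too low. You could blame a membrane for protein that the enzyme has tied up. The size of this bias is not established, so test your own process.

1. Make up feed at 0, 1, 2 and 3 U/g with the same incubation and inactivation throughout. Keep some milk unheated to distinguish heat damage.

2. Express each whey area relative to the heated sample without enzyme. An increase beyond repeatability reveals interference. An unchanged area settles nothing, as overlap can offset loss.

3. Give most attention to non-reducing SDS-PAGE. Load the series and your frozen streams on 4–20% gels beside milk protein standards. If whey monomer bands weaken as dose rises, the enzyme is modifying your product. Use calibrated densitometry for percentages, and do not read surviving bands as proof of native folding. Another HPLC method may also mislead, and size exclusion confuses casein monomers with whey proteins.

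4. Bring each sample to pH 4.6 to precipitate casein and denatured whey protein, pass it through a 0.45 µm filter, and determine Dumas nitrogen. Subtract non-protein nitrogen, correct for dilution and multiply by 6.38. This gives only a total, which includes any acid-soluble cross-linked material, so inspect these filtrates on a gel too.

5. From those concentrations, calculate retention after treatment as treated feed/control, and transmission as permeate/retentate sampled together. Overall yield is pooled permeate concentration times its volume, divided by the whey protein mass in the starting milk.

Choose the membrane on these figures. Budget for no enzyme-related loss only if the gels and nitrogen results support that closely enough for your purchasing decision.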